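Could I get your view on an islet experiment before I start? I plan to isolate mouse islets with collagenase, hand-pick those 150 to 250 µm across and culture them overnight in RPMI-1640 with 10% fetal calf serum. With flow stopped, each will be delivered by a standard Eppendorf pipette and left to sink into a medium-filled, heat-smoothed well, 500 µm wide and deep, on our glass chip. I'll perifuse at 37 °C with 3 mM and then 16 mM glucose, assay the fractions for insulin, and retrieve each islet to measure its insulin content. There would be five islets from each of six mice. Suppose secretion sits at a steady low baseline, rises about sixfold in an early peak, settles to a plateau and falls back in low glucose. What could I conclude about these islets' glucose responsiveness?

I picture what one islet goes through. It is stressed by collagenase, recovers overnight in serum-containing medium, and then spends a few seconds in a pipette before sinking into its well. Could that transfer injure it enough to mislead me? At 150 to 250 µm, it is smaller than a typical 200 µl tip opening and at most half the width of the well. The glass is smooth and the flow is off, so I would expect at most a few damaged surface cells. Serious injury would tend to produce high or drifting insulin leakage, and leakage would not rise with glucose and reverse on its withdrawal. Retrieval comes after the secretion measurements, so it could affect only the content value, and that would require losing a sizeable piece of the islet.

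Next I wonder whether it runs short of oxygen or sees the glucose late. The largest islets could have somewhat hypoxic centres, but the well is shallow and medium is continually renewed above it. Glucose diffuses a few hundred micrometres in roughly a minute or two. That could round off the peak, but a distinct early response and sustained plateau argue against serious limitation.

I would conclude that these islets are glucose responsive, with reversible, biphasic insulin secretion and a first-phase peak about six times baseline between 3 and 16 mM glucose. I would report the peak and plateau separately, both relative to baseline and as a fraction of insulin content. The handling gives me no reason to change the plan.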